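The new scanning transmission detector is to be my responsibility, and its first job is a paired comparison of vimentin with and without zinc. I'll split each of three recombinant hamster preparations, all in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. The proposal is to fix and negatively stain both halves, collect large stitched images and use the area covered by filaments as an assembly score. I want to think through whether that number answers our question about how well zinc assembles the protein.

The detector will still be looking at fixed, negatively stained grids. With zinc, this protein leaves only scarce, heterogeneous material on those, although it associates reversibly in solution and makes long, thick fibres on glass. Stitching more fields would just give me a more precise low score, which I could mistake for poor assembly.

I need to form the fibres on a slide and view them without washing. For each preparation, I'll place 5 µL of 10 µM vimentin on glass, add 5 µL of 5 mM ZnCl2, mix with the tip and cover it. Its partner gets no zinc. After 15 minutes at room temperature, I'll image both by differential interference contrast. I won't resolve internal packing, but our question doesn't require it.

To show protein in the fibres, I'll react 17 µM vimentin with a tenfold molar excess of FITC for 15 minutes, desalt it and mix it 1:4 with unlabelled protein. Then I'll repeat the assembly and image by fluorescence.

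For zinc, I'll add 1 mM Zinquin acid before covering, with excitation at 351/364 nm and emission at 450–520 nm. Zinquin sees free as well as bound metal. A parallel slide will get 2 mM TPEN after fibres form and before the dye, and there I expect disorganized fibres and a weaker signal.

Whether grids lose the fibres or slide preparation draws aggregates into them is unsettled. Pelleting works either way, since it measures association regardless of shape. I'll incubate paired aliquots with and without 500 µM ZnCl2 for an hour, spin at 100,000 g for 30 minutes at 4 °C and compare pellets with supernatants.

I'll replace the coverage score with slide images and pelleted fractions for all three pairs, and give the new detector NaCl-induced filaments as its first job.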